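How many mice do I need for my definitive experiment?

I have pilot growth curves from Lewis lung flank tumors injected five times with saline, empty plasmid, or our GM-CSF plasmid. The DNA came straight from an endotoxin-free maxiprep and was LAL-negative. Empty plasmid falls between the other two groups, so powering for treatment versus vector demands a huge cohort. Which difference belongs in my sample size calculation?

Intermediate vector curves can arise when kit DNA carries bacterial immunostimulants that LAL overlooks, so either difference could mislead you. Clean both plasmids first with three Triton X-114 extractions. Each time, mix in 0.03 volumes of TE-equilibrated detergent, allow 15 minutes on ice and ten at 37°C, spin at room temperature, and retain the top layer. Precipitate and wash the DNA. Evidence for this is modest, so keep a kit-only vector arm when repeating your pilot. Calculate sample size from the difference and variability between extracted treatment and extracted vector.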